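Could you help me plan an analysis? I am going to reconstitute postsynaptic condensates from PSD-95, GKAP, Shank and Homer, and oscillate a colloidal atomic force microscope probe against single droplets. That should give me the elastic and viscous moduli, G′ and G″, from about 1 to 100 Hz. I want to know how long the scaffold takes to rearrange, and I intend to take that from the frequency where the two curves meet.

The point where G′ and G″ meet depends on how much viscosity each relaxation mode carries, as well as on its timescale. In some reconstituted condensates with two times at least fivefold apart, the inverse angular crossover frequency sits closer to the fast time and makes relaxation look too quick. This sets in when the fast mode has more than about a quarter of the slow mode's viscosity. Your scaffold may or may not behave this way, so I would proceed as follows.

1. Convert your frequencies to ω = 2πf.

2. Fit both moduli together to two Maxwell components, with fast time τ₀, slow time τ₁ and viscosities η₀ and η₁:

   G′ = η₀τ₀ω²/(1 + ω²τ₀²) + η₁τ₁ω²/(1 + ω²τ₁²)

   G″ = η₀ω/(1 + ω²τ₀²) + η₁ω/(1 + ω²τ₁²)

   If you cannot distinguish τ₀ from zero, make that component purely viscous.

3. Fit a single component too, and compare the residuals. The recipe is workable for simple droplets at 0.5–40 Hz. With four proteins and a different window, you need to confirm that two modes follow both curves without systematic misses.

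4. Refit without the lowest one or two frequencies. If τ₁ moves, or 1/τ₁ lies below your lowest ω, extend the sweep downward or call τ₁ an apparent time for your window.

5. Check η₀ + η₁ against the viscosity from tracking embedded beads. Disagreement with photobleaching alone is no reason to discard the fit, since recovery in some condensates hardly responds to a tenfold rise in viscosity.

Keep the crossover if one mode is enough, or if its inverse agrees with a tightly determined τ₁. If neither model describes the curves, present the moduli themselves. If two modes clearly win and a stable τ₁ is much longer than the inverse crossover, report τ₁ and its uncertainty as the likely scaffold rearrangement time, alongside τ₀ and η₀/η₁.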